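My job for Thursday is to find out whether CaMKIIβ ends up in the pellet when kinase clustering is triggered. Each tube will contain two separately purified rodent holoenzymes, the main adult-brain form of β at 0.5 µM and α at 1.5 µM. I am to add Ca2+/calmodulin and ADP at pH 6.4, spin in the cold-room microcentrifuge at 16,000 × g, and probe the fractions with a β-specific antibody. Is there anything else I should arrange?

I would need an ultracentrifuge if β were alone at 0.5 µM, because its induced pellet then hardly shows at 16,000 × g and takes 100,000 × g to see clearly. But my tubes also hold 1.5 µM α, and in that mixture the microcentrifuge does detect induced β pelleting. My question is about β in the mixture, so the plan fits. I'll induce for 5 min, spin at 16,000 × g for 30 min at 4 °C beside non-induced mixtures, and compare the β bands in pellets and supernatants as usual.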